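Dear student,

How long does a label go on reporting something that has gone? Researchers follow injected cells by loading them with radioactive metal and scanning the animal. Cells that die spill the metal, which lodges in bone, so the scan overstates how many cells arrived there.

Botanists map gene activity with a fluorescent protein addressed to a compartment inside the cell. Some stays free and passes next door, lighting up cells that may never have made it. They therefore trust only fluorescence in the proper compartment. Both signals can exist without the thing they represent.

Now to your plan.

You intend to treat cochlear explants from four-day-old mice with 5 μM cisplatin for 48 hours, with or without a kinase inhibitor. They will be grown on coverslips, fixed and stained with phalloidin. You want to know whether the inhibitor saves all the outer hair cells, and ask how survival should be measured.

The obvious thing to count is the hair bundle, but like the metal, it can outlast its cell. Cisplatin decapitates some hair cells, so counting bundles would overstate survival and could turn incomplete protection into apparent success. Unlike loose metal, which a drug can help clear, these remnants must be recognised. Follow the botanists and demand further evidence.

Add an antibody against myosin VIIa to reveal cell bodies. Sample 220 μm lengths located 20% of the way from each end, keeping the regions separate, and step down through individual planes. Accept a bundle only if it has its own body. Divide each treated group's mean intact count by the untreated mean, scored by the same rule.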